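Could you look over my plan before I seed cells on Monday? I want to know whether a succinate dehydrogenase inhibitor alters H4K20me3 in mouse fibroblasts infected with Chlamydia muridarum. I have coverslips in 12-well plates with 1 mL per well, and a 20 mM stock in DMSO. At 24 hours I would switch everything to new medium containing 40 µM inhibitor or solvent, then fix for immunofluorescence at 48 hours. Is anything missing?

I would drop the switch to new medium. In HeLa cells carrying C. trachomatis, feeding at that stage partly suppresses later histone hypermethylation. Your solvent comparison would be fair, but both arms could lose signal without your knowing. Whether your fibroblasts and species behave this way is uncertain, so build in the test.

1. Set up four arms, each infected and mock-infected: inhibitor, solvent, feeding alone, and no handling at all.
2. Calculate the addition as culture volume × target concentration / (stock concentration − target concentration). Yours comes to 2 µL.
3. Take 100 µL from the well, blend in the stock or DMSO, pipette it back, and rock.
4. Quantify each nucleus with inclusions masked, recording intensity and the fraction above double the corresponding mock mean.

Look first at whether infection raises the mark in the unhandled arm. Any drop with feeding alone is what your original plan would have cost. If solvent resembles unhandled, dosing has preserved the response and you can judge the inhibitor against solvent. Measure inclusion fluorescence too, since fewer bacteria can mean less methylation.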